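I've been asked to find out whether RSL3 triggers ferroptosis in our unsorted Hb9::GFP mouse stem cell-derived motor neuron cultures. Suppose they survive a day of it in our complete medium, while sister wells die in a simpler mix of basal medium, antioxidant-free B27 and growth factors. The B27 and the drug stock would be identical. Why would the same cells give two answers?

Our complete recipe includes β-mercaptoethanol (BME), which protects these cultures from RSL3, so survival there can't establish intrinsic resistance. How it protects is unsettled: it might scavenge radicals, inactivate the drug or supply cysteine.

Since labs get differing results, I'll split one batch and run dose curves differing only in BME, each with vehicle, blank and RSL3 plus 1 µM ferrostatin-1 controls. Removing it means a full medium change and BME-free dilutions. If BME lessens killing and ferrostatin-1 rescues the wells lacking it, I'll drop it during treatment.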